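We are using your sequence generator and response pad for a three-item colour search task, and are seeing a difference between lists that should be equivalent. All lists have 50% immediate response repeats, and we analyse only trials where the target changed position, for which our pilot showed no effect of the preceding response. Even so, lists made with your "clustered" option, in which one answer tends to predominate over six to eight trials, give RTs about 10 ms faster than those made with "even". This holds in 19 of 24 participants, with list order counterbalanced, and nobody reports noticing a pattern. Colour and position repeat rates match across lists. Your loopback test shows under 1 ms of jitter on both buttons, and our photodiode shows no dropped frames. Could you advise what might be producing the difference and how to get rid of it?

The likeliest cause is that participants favour whichever response has been common over the last several trials, which needs no awareness. In clustered lists that response is usually correct. Matching immediate repeats leaves this longer history unmatched, and your pilot only tested the preceding response. Moving the target can remove that response's effect while older responses may still prime other positions. Your checks make a timing fault very unlikely.

1. Using the complete sequences, before exclusions, count how many responses two to eight trials back match the current answer. Clustered lists should score higher.
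2. Plot RT against that count for each list type, then add it to a mixed model. If this is the cause, the curves should overlap and the 10 ms should shrink towards zero. Answers that go against a cluster should also be slower or less accurate.
3. If a difference remains, exclude trials where the target returns to its position from two or three trials earlier, since position-specific priming may survive an intervening trial. That can still leave priming from other positions. Its reach is uncertain, so use AIC to compare weighting matches by distance between targets, equally everywhere, or at the same position only, letting older trials count less.
4. For the next run, use one generation method throughout. I'd use a fresh, plain shuffle per participant, checking that response matches average near 50% at lags one to eight in every condition. Don't assume "even" is neutral, because local balancing can make the recently rarer answer predictable.

If you need both list types, compare trials with matched histories or keep the separate lags as covariates, including matches at other positions. That should also make your existing data usable.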